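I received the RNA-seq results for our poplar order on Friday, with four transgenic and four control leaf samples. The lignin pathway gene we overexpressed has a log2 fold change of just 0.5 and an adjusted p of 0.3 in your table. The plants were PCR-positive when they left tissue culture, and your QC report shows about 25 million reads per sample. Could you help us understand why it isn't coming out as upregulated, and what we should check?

The likeliest explanation is that the transgene adds little to the native transcript in these leaves, or is well expressed in only some of the plants. A log2 fold change of 0.5 is about 1.4-fold, and with that adjusted p it can't be distinguished from no change. Your depth of 25 million reads is ample, and PCR positivity shows only that the DNA was present.

Start with the normalised counts for this gene in each of the eight samples. One or two high transgenics with the rest at control level would suggest differences between events, silencing or chimeric plants, so independent events should be assessed separately. A high control alongside a low transgenic suggests a label swap. If all four resemble the controls, consider the promoter, since a xylem-specific one may show little in leaves, and whether all four are clones of one weak event.

The other main possibility is that the transgene reads weren't counted. If the sequence is codon optimised or from another species, it may not align to the poplar reference. Even a poplar copy can lose reads to a close paralogue or to multimapping filters. Please send us the construct sequence, the promoter details and the event identity of each sample. We can then add the construct to the reference, confirm the gene ID and count reads from transgene-specific regions and the selectable marker. This is the quickest decisive check and needs no new sequencing. Abundant transgene reads would point to a counting problem, marker reads alone to an inactive or damaged cassette, and neither to escapes, a mix-up or silencing of the whole insert.

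If expression really is low, repeat the PCR on the sampled plants, including an Agrobacterium gene, because residual bacteria can give false positives in tissue culture. Then run transgene-specific and total RT-qPCR on leaves and developing xylem. Should xylem also be flat, screen more events and take the best three forward.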